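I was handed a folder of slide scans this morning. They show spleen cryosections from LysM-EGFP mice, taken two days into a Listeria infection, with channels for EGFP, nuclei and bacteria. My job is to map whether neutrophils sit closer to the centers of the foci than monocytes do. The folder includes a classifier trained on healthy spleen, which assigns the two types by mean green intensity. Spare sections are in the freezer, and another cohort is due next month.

The classifier assumes that neutrophils stay brighter than monocytes. By this stage of splenic infection, I should expect their EGFP levels to overlap heavily. That change is in the cells, so a scanner will suffer from it just as a cytometer would. Retraining on green intensity cannot recover the distinction.

I need independent labels. I will stain the spare sections for CD11b, Ly6G and Ly6C, then measure distances separately for CD11b-positive cells that are Ly6G-positive and for those that are Ly6G-negative and Ly6C-high.

The evidence for convergence is limited, so I also want flow data from next month's cohort at the same dose and day, alongside uninfected spleens at identical settings. I will gate by antibodies, overlay the EGFP histograms, and calculate each mouse's neutrophil-to-monocyte median ratio. Separate control peaks, clean antibody gates and an infected ratio near one would support a real loss of contrast.

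For now, I can map the green cells in the existing scans as one myelomonocytic population. Deciding which subset lies nearer the center must wait for the staining.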